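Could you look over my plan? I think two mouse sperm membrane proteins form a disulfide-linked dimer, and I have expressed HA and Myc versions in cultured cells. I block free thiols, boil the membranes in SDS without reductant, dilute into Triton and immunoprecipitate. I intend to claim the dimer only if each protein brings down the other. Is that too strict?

You boil in SDS before capture, so you are testing a covalent link between unfolded proteins. In native complexes, real subunits sometimes precipitate in only one direction, perhaps through buried tags or dissociation, and native co-migration should then decide membership. Reports of that vary among labs. Your treatment exposes the tags and preserves disulfides, so keep your reciprocal requirement. Check that each antibody captures its own target efficiently, include singly tagged controls, and confirm that both eluates contain a band carrying both tags that separates on reduction.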